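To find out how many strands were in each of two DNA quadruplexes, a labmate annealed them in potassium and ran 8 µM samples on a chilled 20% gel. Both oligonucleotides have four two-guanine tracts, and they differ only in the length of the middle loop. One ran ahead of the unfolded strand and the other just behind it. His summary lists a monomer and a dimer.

The dimer assignment is unsupported. Changing a loop can switch the topology, and that alone can slow a two-tetrad monomer this much. He should compare heating and cooling near 8 µM (295 nm, 0.2°C per minute), looking for the hysteresis typical of multimers. By NMR, a multimer should also show imino signals largely below 11.7 ppm and some overnight protection in D2O. Several signals above 12.0 ppm and immediate exchange favour one strand. If both sets appear, tenfold dilution will enrich the monomer, which may be all that his dilute gel contained.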